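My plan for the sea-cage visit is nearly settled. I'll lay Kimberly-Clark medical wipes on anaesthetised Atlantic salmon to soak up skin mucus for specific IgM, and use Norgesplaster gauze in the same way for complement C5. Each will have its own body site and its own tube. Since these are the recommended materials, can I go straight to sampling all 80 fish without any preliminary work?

My gauze will be absorbing mucus from live fish, whereas its recommendation rests on recovery in a tube. Wipe-absorbed mucus reads lower for C5 than mucus scraped or wiped off. That gap belongs to the whole collection method, and gauze may not close it.

So I need two checks. I'll spin split scraped samples with each material and with none, looking for high, consistent recovery of each target (100 × absorbent concentration / control concentration). Then I'll compare gauze and wipes for C5 at matching sites on opposite sides of the same fish. I'll commit to gauze only if it holds up in both.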